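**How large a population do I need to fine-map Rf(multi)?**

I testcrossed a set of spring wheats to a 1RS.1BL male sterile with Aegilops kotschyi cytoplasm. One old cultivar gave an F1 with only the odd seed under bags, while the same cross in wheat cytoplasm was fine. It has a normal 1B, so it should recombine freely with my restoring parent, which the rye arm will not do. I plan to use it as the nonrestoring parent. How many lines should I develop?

**Best answer**

Hold off on choosing a size, because both your parents may carry a functional Rf(multi). If they do, no number of lines will give you the contrast you want to map.

An almost seedless testcross F1 is only provisional evidence in this cytoplasm. The very same 1BS, still in one copy, can give ordinary restoration in the first backcross. Your wheat-cytoplasm cross shows that the problem depends on the cytoplasm, but it does not show that the cultivar's allele is defective.

One more generation will tell you much more:

1. Put pollen from the 1RS.1BL maintainer on the F1, resowing spare F1 seed if necessary. This direction preserves the cytoplasm, and every intact 1BS in the offspring will be your cultivar's.
2. Screen the offspring with markers or chromosome banding for 1B + 1RS.1BL. Around half will qualify.
3. Plant them alongside the male sterile, wheat-cytoplasm controls and plants known to have one dose of the restorer.
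4. Bag the spikes before anthesis and work out seeds per spikelet for each individual.
5. Judge them against the one-dose plants. Those normally set about 2 seeds per spikelet, or two thirds of full fertility, so do not mistake that level for weakness.

Most likely your plants will reach it, and you will need a different mapping parent. If they stay sterile, carry on backcrossing and try a second tester. Once both confirm the sterility, you have grounds to build the population.

Please don't grow those odd selfed seeds as an F2 shortcut. Pollen with no restorer competes badly here, so you cannot rely on a 3:1 ratio.

Nobody knows why some of these F1s fail, though background is a reasonable suspect. Recovery has been documented in only a little material, so your cultivar could still be the real thing. Also check your restoring parent directly with the tester you will use for mapping.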